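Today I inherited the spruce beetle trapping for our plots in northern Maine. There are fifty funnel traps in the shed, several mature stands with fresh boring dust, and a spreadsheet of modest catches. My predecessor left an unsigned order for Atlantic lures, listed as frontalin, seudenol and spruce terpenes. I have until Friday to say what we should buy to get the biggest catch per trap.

I should order MCOL, seudenol and spruce terpenes without frontalin, and test that against the commercial options. Signing the old order would assume that a regional name means a regional match. Eastern beetles' own output points to this other blend, worth perhaps four to ten times the catch in New Brunswick. That is a slim basis for Maine, so I need a pheromone profile for our population and a field check.

Dropping frontalin feels odd, and the benefit might really come from pairing MCOL with seudenol. I will therefore include that pairing with frontalin too. With the Atlantic and Rocky Mountain lures, that makes four treatments in ten randomized blocks. All get the same terpenes and at least 15 m of spacing.

I will tally species, sexes and predators, watching for eastern larch beetle. A spilled cup removes that date for its whole block. Trap totals go into a Poisson model with lure fixed and block random, followed by an overdispersion check, a likelihood ratio test and Tukey comparisons. Next year's bulk order can follow from that.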